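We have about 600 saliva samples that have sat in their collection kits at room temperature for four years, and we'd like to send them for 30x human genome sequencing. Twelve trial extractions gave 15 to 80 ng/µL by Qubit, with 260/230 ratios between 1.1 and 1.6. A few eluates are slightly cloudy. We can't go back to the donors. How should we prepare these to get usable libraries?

These are probably usable. Assuming Oragene or similar kits, DNA generally keeps for years at room temperature, and your yields are adequate. Cloudiness and low 260/230 usually reflect carryover of mucins and kit reagents, so I'd add a bead cleanup to every extraction.

Check for leaks or drying, mix well, and heat the whole tubes at 50°C for two hours or overnight, because DNA is unevenly distributed in viscous saliva. Extract 500 µL and keep the rest. With prepIT.L2P, add 20 µL, chill on ice for ten minutes, and spin at 15,000 g for 15 minutes, since the longer spin reduces turbidity. Precipitate the clear supernatant with 600 µL ethanol, wash with 70% ethanol, and dissolve overnight in 100 µL low EDTA TE. If you have a robot, a magnetic bead saliva kit is easier for 600 samples.

Spin any cloudy eluates hard and transfer the supernatant. Clean with about 1x AMPure XP or equivalent, wash twice with fresh 80% ethanol, and elute in 50 µL of 10 mM Tris. Aim for a 260/280 near 1.8, DNA mostly above 10 kb, and 500 ng to 1 µg by Qubit for PCR-free libraries, though many providers accept less. Don't keep sacrificing DNA to improve 260/230 if the libraries work. Stubborn samples can have proteinase K and a column cleanup, while scarce or degraded ones can use a low input prep with a few PCR cycles.

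The bigger threat to 30x coverage is bacterial DNA, which Qubit counts and cleanup won't remove. Its share varies widely between donors, so measure the human fraction by qPCR or shallow sequencing and rebalance the pools. A sample that is 70% human needs about 1.4 times the reads. Agree with the provider whether 30x means mapped human coverage.

Before committing everything, send 24 samples, including the cloudiest and most dilute, through library preparation and shallow sequencing. If yield, insert size and mapping rate look good, process the rest the same way.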